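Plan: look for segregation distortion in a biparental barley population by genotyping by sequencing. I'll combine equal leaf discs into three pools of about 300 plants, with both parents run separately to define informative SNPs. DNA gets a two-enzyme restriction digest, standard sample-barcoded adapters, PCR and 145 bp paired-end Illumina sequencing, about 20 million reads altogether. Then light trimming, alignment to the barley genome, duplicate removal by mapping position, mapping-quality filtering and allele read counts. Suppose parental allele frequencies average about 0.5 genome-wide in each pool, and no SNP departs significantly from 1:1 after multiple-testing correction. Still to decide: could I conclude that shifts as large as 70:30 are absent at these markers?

Excluding a 70:30 shift depends on how many independent molecules are counted at each marker, so the duplicate removal step needs a closer look. It assumes that read pairs with the same coordinates are PCR copies, which is reasonable for randomly sheared DNA. In a two-enzyme digest, however, every molecule from a locus begins and ends at the same cut sites, whichever plant it came from. Sample barcodes identify only the pool and cannot distinguish these molecules.

Deduplication will therefore reduce each locus to about one read pair per pool, or a few where trimming or alignment differs, however deeply it was sequenced. Most SNPs will read as all one parent or all the other. Averaged across the genome these still give about 0.5, while no individual test has enough counts to reach significance. The supposed result is what I would get with or without strong distortion.

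I should reanalyse the raw reads without positional deduplication, or use adapters with unique molecular identifiers if PCR copies must be removed. Then I should check depth and confidence intervals at each marker. Roughly 50 independent reads give about 80% power for 70:30 in a single test, and multiple-testing correction raises that to well over 100, so linked markers may need combining.

As planned, I could not conclude that 70:30 shifts are absent, because the pipeline discards the counts needed to detect them.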